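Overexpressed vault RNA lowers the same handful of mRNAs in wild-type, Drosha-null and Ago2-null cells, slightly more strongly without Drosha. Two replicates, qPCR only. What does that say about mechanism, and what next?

It suggests that the effect needs neither Drosha nor Ago2, but it doesn't rule out a small RNA mechanism. Vault RNAs can be processed by Dicer without Drosha, and Ago1, Ago3 and Ago4 can repress targets without Ago2. The stronger effect in Drosha-null cells would fit reduced competition from miRNAs, but I wouldn't interpret a slight difference from two replicates. Protein binding by the full-length RNA, or a general response to overexpression, fits too.

First, get to four independent replicates, including an unrelated Pol III transcript of similar length as a control. Use two or three reference genes and measure vault RNA in each line, since higher expression alone could explain the Drosha result. Check phospho-PKR and a couple of interferon-stimulated genes in the same samples.

Ago2 loss can block transfected siRNAs yet spare expressed hairpins. This may not hold in your cells, so check with two seed-acting shRNAs and a scrambled control, expressed like the vault RNA. Your Ago2 result argues against RNAi only if those shRNAs stop working in the knockout.

The most informative addition is Dicer-null cells, with a northern to look for fragments. If both the fragments and the repression disappear, follow with a pan-Ago pulldown and 3' UTR reporters carrying intact or mutated seed matches. Some fragments load without Dicer, so if repression persists, express the T6B peptide, which blocks TNRC6 recruitment by all four Argonautes, with a miRNA reporter and those shRNAs as positive controls.

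Should it survive that too, turn to the full-length RNA. Intronic qPCR will indicate whether the targets fall through transcription or decay, which tells you what sort of binding partner to look for.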